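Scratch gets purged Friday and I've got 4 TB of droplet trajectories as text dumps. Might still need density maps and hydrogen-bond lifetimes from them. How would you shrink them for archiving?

I'd convert the coordinates to XTC, which typically makes them around a tenth the size of text, and keep every frame, since hydrogen-bond lifetimes need the time resolution. Expect roughly 200 to 500 GB, depending on how many extra columns you drop.

1. Convert one representative file today and time it, so you know whether conversion and transfer will finish by Friday. MDAnalysis reads LAMMPS text dumps and writes XTC, and a job array can handle the files in parallel.
2. Use the standard precision of 0.001 nm, which is ample for both analyses. Keep the hydrogens, box dimensions and a consistent atom order, and check that units and frame times survive.
3. Save a matching topology or data file, inputs, logs, force field and final restart. XTC holds no atom types, velocities or charges, so export any extra columns you need separately, along with bond files from reactive runs.
4. Compare frame counts, a density map and a hydrogen-bond correlation function against the original for your test file. Then check frame counts for all the rest.
5. Copy each run off scratch as it finishes, verify checksums at the destination, and keep a second copy if you can.

If that's still too big, keep frames every 1 to 5 ps throughout for density maps, plus a few equilibrated windows of 100 to 200 ps at full resolution for lifetimes, longer if interfacial water exchanges slowly. Continuous lifetimes need frames about every 10 fs, while intermittent ones tolerate 0.1 ps or so. You can also store a frozen substrate just once.

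If time is short or you need every column, run zstd -T0 on the dumps instead. It's fast and lossless, usually shrinks them about threefold, and lets you convert later. Compressed HDF5 is better if you'll regularly analyse charges or velocities.

Ask the admins for an extension now too, because moving even 1 TB at 100 MB/s takes about three hours.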